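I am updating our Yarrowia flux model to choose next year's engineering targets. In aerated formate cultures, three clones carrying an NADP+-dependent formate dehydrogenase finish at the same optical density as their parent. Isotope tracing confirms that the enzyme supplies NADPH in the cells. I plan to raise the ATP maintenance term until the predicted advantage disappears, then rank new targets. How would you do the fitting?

Hold off fitting, because you could be assigning oxidative damage to ATP maintenance and ranking the wrong targets. Formate impairs respiration, and added NADPH supply can push reactive oxygen species (ROS) high enough to erase a real gain. Neither tracing nor your model shows that cost.

First regrow three clones of each strain with 10 mg/L butylated hydroxytoluene or matched acetone alone. Use serially passaged flasks and carbon-free controls. Divide the engineered-to-parent biomass ratio with antioxidant by the same ratio without it, and estimate the interval on logarithms. Measure ROS per unit of optical density with dichlorofluorescin diacetate too. Support for this effect is narrow and labs disagree, so it needs checking in your lineage.

If the quotient convincingly exceeds one and protected engineered cells beat the protected parent, confirm with a six-hour, 10 µM menadione preculture. Then fit to the protected cultures' dry weight per formate consumed, and prioritize cytosolic superoxide dismutase or glutathione reductase.

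If ROS was never raised, or drops without a gain, pursue ATP supply or assimilation. If it remains high, postpone the ranking.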